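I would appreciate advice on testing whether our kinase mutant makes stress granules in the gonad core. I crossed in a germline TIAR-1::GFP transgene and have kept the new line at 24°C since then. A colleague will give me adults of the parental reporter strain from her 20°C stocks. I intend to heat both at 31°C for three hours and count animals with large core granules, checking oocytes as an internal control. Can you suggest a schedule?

A quick comparison could blame the kinase for a defect caused by your incubator. Worms grown at 24°C rarely make large core granules, whereas most grown at 20°C do. Their oocytes respond either way, so the artifact would resemble a core-specific phenotype.

1. Hatch both strains at 20°C and keep them fed in the same incubator, with a thermometer beside them. This matters most, and briefly cooling your existing adults is not a proven substitute.
2. Check that GFP remains visible. If it silences, stain for CGH-1 instead.
3. About two days after plating L1s, pick mid-L4s and give them another 18–20 hours at 20°C.
4. Heat sealed, seeded plates in a 31°C bath for three hours, retaining unheated plates of each genotype.
5. Image without delay and grade core granules as large, small or absent, leaving out perinuclear P granules.

Interpret the mutant only if most heated parental animals have large granules. The temperature effect rests on one laboratory's work, but an extra parental plate grown at 24°C will show whether it holds for you.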